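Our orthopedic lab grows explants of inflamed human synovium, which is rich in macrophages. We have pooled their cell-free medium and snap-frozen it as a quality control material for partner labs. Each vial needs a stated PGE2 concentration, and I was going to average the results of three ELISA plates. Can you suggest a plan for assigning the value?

Assign the value by isotope-dilution liquid chromatography with tandem mass spectrometry (LC-MS/MS). Medium from activated macrophages can give inflated PGE2 ELISA results, most likely because related cyclooxygenase products also react with the antibody. Averaging plates would leave that bias on every label.

Ask a lipidomics facility to add 2.5 ng of PGE2-d4 to 1 mL from each of several vials, then extract the lipids alongside medium blanks and known spikes. They should monitor m/z 351.2→271.1 for PGE2 and 355.2→275.1 for PGE2-d4 in negative mode, using a C18 column shown to separate out PGD2. The area ratio, read against standards in that run, gives nanograms. Divide by the volume extracted to obtain your label value.

The evidence varies by laboratory, and synovium may behave differently, so assay companion vials with your kit and divide its result by the assigned value. A quotient near one supports the kit for this pool. Until you have checked, use the ELISA only for relative comparisons and describe its result as immunoreactive prostaglandins.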